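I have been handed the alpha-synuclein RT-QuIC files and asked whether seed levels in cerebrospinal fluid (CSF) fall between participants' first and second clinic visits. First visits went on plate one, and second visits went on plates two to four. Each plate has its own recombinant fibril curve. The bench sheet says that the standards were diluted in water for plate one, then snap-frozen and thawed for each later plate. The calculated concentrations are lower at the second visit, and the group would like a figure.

Before I plot a decline, I need to know whether the ruler moved. Water dilutions can seed sooner after just one thaw, and increasingly so with repeats. Faster standards would lower the second-visit values even if nobody had changed. I cannot count on the specimens shifting in step, as recombinant seeds in CSF show no evident response to freezing, and I cannot assume anything about patient seeds.

I will overlay the raw standard lags by plate. Earlier rises concentrated at the dilute end would fit this explanation, though the evidence for it is slim enough that I should compare fresh and cycled series directly. A single plate offset would miss the change in slope.

Then I will request a rerun with each participant's visits together, using single-use concentrate freshly diluted in seed-negative CSF. From lag = a − b × log10(C), the second-to-first ratio is 10^(−(second lag − first lag)/b).

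I also need red cell counts and equal spikes in several donors' negative CSF beside water, since CSF can either hurry or hinder seeding. Comparisons between people will remain approximate.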